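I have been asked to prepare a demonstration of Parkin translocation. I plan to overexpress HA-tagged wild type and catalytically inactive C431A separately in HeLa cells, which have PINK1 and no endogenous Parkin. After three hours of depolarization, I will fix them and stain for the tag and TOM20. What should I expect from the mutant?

The obvious worry is that native Parkin could do the mutant's work for it, but these cells have none.

I will, though, be watching a protein that carries both a mutation and a tag. An attachment that creates new contacts can conceal a defect. Dimeric GST and oligomeric Ash do this for C431A, restoring mitochondrial accumulation, probably because each molecule on phospho-ubiquitin brings companions. People exploit that clustering to image transient E2 binding.

Such rescue needs a tag that associates with itself, and HA is a short epitope that does not. My constructs therefore depend on the ordinary feedback, in which Parkin deposits ubiquitin and PINK1 phosphorylates it to create more docking sites. I expect wild type on mitochondria and C431A mostly in the cytosol. I will use the constructs as they are, with the usual vehicle wells, and score over 100 cells in each of three experiments.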